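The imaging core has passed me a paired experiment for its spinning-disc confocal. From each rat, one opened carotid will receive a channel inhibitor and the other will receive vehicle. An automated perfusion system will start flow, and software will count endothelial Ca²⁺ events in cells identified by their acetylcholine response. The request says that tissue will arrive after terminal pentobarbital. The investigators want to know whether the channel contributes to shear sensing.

Pairing will not protect me from a drug that reaches both carotids before I receive them. If the pentobarbital is Pentoject, flow signalling could be nearly gone on both sides despite rinsing, leaving nothing for the inhibitor to block. The software would still find plenty of cells, because they remain sensitive to acetylcholine, and we might wrongly dismiss the channel. Confocal optics cannot help when the loss is biological.

I will request CO₂ euthanasia with an approved confirmation of death that avoids the neck. If the investigators need their barbiturate, I want its brand, maker, batch and excipients, and a few untreated vessels to compare with CO₂ vessels. I would ask this even for Euthatal, which seems to spare flow signalling, since knowledge of these brands comes from a single lab.

My acceptance criterion is that flow alone, at 2–2.5 dyn/cm², activates nearly the entire field and does so again after 20 minutes. I will score 100 nM acetylcholine separately. Inhibitor runs can start once the tissue passes, and any product switch sends us back to validation.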